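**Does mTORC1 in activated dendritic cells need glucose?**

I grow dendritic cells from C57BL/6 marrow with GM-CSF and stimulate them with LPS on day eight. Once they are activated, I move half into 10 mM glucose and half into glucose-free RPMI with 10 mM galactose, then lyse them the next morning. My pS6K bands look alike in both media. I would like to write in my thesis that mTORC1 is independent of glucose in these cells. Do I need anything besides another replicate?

**Best answer**

You need an arm with less glucose and no replacement sugar. Your present comparison can give equal bands even when mTORC1 depends strongly on glucose.

LPS-activated dendritic cells make nitric oxide, which blocks their respiration. In galactose they stop making it, and respiration supplies enough ATP to keep AMPK off, so mTORC1 stays on. Simply lowering glucose activates AMPK, which inhibits mTORC1.

1. Activate with LPS for 8 hours in normal medium, because early activation needs glycolysis.
2. Wash and switch to media made with dialysed serum. Titrate glucose, for example at 10, 5, 2, 1 and 0 mM, to find your threshold. If you can afford only one deprived arm, choose 0–2 mM.
3. Keep 10 mM galactose as a separate arm that restricts glycolysis while preserving energy. Add glucose plus galactose, which should resemble glucose alone, and 20 nM rapamycin to define the signal with mTORC1 off.
4. Harvest about 20 hours later and check viability.
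5. Blot pACC, pS6K, pS6 and HIF1α together. In low glucose, expect higher pACC and much lower pS6K and pS6. In galactose, expect little change in those three.
6. Confirm that galactose lowers glycolysis, calculated as basal acidification rate minus the rate after 2-deoxyglucose. Check that it raises ATP-linked respiration, calculated as basal oxygen consumption minus consumption after oligomycin.
7. Verify HIF1α activity with Phd3 mRNA, since Hif1a mRNA does not track the protein.

Expect to lose HIF1α under both treatments. It needs glucose through a separate, unresolved route, so its loss does not prove mTORC1 inhibition.

This pattern rests on qualitative blots in one culture system about a day after activation. The first few hours are not established, and hypoxic cells may activate AMPK even in galactose, so check pACC whenever conditions change.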